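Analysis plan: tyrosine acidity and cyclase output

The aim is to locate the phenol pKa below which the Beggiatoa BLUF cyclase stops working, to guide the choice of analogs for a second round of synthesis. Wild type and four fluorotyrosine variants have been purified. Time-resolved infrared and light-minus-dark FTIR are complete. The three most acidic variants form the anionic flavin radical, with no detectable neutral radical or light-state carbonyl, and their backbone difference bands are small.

The boundary will be estimated from catalytic rates under continuous illumination. Entering the three stalled variants as zeros could place it at too high a pKa, because a protein with these spectra can retain roughly normal catalytic efficiency.

Agreement between the infrared methods does not remove that risk. A pulse can produce too little signaling state to see, although steady light builds it up to f = ΦσI/(ΦσI + 1/τ). Here Φ is quantum yield, σ is absorption cross-section, I is photon flux and τ is lit-state lifetime. Difference FTIR registers only the change in f, leaving out protein already active in darkness. Both are plausible mechanisms whose contributions are unmeasured.

1. Visible spectra will be collected before and during prolonged illumination. Any reproducible flavin red shift, even a few nanometers, will be logged as a clue to function. No variant will be excluded at this stage.
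2. All five proteins will be assayed under the same constant blue light, with pyrophosphate release coupled to NADH oxidation and read at 340 nm. These rates are the primary outcome and have first claim on material.
3. Absolute dark rates will be compared with wild type. An increase will be treated as possible pre-activation, which fold activation alone would misrepresent as lost function.
4. ATP titrations will be fitted to v = kcat[E][S]/(KM + [S]). We will plot kcat, KM and kcat/KM separately against pKa, since parallel decreases in the first two can leave the third unchanged.
5. Rates will be verified in quenched reactions that receive coupling reagents only after light exposure.

We will report the interval between the most acidic active variant and its more acidic inactive neighbor, if one exists, together with the assay's detection limit. Fluorination also alters reduction potential, so the boundary will not be attributed solely to acidity or extended to other BLUF proteins.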